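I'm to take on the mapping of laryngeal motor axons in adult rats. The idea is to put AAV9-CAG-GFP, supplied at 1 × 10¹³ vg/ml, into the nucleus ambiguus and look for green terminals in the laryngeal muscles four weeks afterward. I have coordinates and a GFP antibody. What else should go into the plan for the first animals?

The long wait needs some thought. In mice, AAV in this region can bring on sudden toxicity after two to three weeks. Whether rats share that risk is unknown, but it is reason enough not to treat a smooth recovery as clearance for my dose. I'll try a few rats at a tenfold dilution, 1 × 10¹² vg/ml, with humane endpoints and daily records of breathing, activity and weight for the whole month. Then I'll immunostain brainstem and larynx, and commit the remaining animals once I see healthy rats with labeled terminals.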